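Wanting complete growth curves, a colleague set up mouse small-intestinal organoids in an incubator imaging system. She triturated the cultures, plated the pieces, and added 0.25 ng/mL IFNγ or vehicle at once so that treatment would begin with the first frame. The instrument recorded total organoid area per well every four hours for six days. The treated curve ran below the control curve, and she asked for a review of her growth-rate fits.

The dosing schedule needs attention before the fits do. Starting treatment at the first frame exposed newly wounded fragments, and even this low dose prevents some of them from establishing. Total area then falls short because fewer organoids contribute, even if the survivors grow normally. The vehicle curve cannot account for a loss that requires both wounding and IFNγ.

She can still film from plating, but every well should begin in medium without cytokine. A 90-minute recovery avoids the establishment loss at this dose, and shorter waits are not validated. I recommend 24 hours for all wells, followed by a count of established organoids and then dosing. That moment becomes time zero.

She should replace the treatment medium at 48 hours and remove it at 96 hours, because five days of exposure can erode the stem cell pool. She can then fit log area against time for individual organoids and report deaths separately. Keeping a few immediately dosed wells, with matching vehicle, will show how much the original schedule costs in her line.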